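When can you count something that isn't there? Ear researchers do it when they score surviving sensory cells by their surface tufts. The cancer drug cisplatin can remove a cell's body and leave its tuft, so the treatment looks a little gentler than it is.

Immunologists do it when antibody from one cell floats into the miniature capture well of another, creating a false secretor. They reduce this by mopping up stray antibody with a soluble blocker during loading. In each case, the evidence has become detached from the cell.

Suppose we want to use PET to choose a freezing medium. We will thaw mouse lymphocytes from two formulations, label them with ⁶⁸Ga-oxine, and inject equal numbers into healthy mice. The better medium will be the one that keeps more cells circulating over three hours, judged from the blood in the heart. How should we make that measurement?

We are scoring survival with something that survives death. Such a marker flatters a damaging treatment, because casualties stay in the count. Gallium from dying lymphocytes is our leftover tuft, and like the stray antibody it enters a shared liquid. Blood activity will tend to overstate circulating cells, and could conceal the poorer medium's losses.

A killed-cell control tells us about that background, but to reduce it we need our own mop, and here it stays in during measurement. Deferoxamine does this for ⁸⁹Zr, seemingly without stripping living cells. For gallium, deferiprone works better. Give 26 mg/kg by gavage 30 minutes before injection; our session ends before the next of the usual three daily doses. Include unchelated mice for each medium to measure the benefit, and confirm that live lymphocytes retain gallium as well in deferiprone as in buffer.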